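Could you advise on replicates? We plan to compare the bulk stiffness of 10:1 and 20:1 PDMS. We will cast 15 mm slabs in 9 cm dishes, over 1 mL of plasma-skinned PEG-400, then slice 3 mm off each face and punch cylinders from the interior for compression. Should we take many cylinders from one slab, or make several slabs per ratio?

Casting over a film that floats on liquid raises the question of whether the film will hold. If its folds hang clear of the bottom, it probably breaks under the load. PEG skins need about 20–30 μm of liquid, and yours will have about 170 μm, so the peeled faces may well be hydrophobic.

However, you discard those faces. Whether the skin transfers changes the surface, while your cylinders come from millimetres inside, so it cannot decide which mixture is stiffer.

Keep your dish preparation and replicate in the normal way. Make several independently mixed slabs per ratio, perhaps four to start, cure them alike, and test three cylinders from each. Average within each slab, and compare the ratios using slabs as the replicates.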